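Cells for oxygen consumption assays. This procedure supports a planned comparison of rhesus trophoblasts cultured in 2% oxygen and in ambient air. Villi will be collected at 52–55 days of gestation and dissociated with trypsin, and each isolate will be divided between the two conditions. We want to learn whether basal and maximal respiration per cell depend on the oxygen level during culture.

The customary precaution is to halt digestion early to avoid fibroblasts, but this leaves the most uniform trophoblast fraction in the discarded tissue. Once Percoll-separated and plated, early and late fractions each contain only around 1% vimentin-only stromal cells.

1. Incubate minced, PBS-washed villi at 37 °C in 0.1% trypsin, then 0.2%, for 10 minutes each without agitation. Follow with six agitated 30-minute incubations in 0.2%. Collect each supernatant separately so that fractions can be selected.
2. Set harvests 1–3 aside. About half their attached cells are an unidentified type expressing both cytokeratin 7 (CK7) and vimentin, whose respiration would enter every reading.
3. Combine harvests 4–8. They give cultures exceeding 90% CK7-positive, vimentin-negative cells, compared with some 40% from the earlier harvests.
4. Add serum to 10% to stop the enzyme, then filter, separate on 30%/65% Percoll, wash and seed on collagen. The expected purity applies after this cleanup.
5. Double-stain a spare well at 24 hours, because CK7 by itself makes either fraction look pure.
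6. Assign only late-pool wells to the two oxygen conditions.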